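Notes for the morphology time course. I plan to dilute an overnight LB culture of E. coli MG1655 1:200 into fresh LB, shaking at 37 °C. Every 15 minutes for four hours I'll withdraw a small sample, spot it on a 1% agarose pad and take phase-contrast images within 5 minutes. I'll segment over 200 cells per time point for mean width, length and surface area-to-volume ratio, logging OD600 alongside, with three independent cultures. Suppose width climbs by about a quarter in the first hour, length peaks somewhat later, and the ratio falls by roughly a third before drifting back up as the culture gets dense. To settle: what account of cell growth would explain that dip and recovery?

A useful starting point is that cells make both volume and envelope in proportion to the cytoplasm they already have. If volume grows at αV and surface at βV, the ratio S/V changes at β − α(S/V), and so relaxes towards β/α with a time constant of 1/α. For doubling times of 20 to 25 minutes, that is roughly half an hour, which suits your first-hour change. The geometry is reasonable too. Widening by a quarter lowers the ratio by about 20%, and lengthening reduces the contribution of the poles. As a rough example, going from 0.8 × 1.6 µm to 1.0 × 4 µm takes it from 6.0 to 4.4 per µm.

Could measuring different cells each time create the pattern? Shifts in cell-cycle stage can alter mean length, but width changes little within a cycle, and the ratio varies by only about 10%. A wider subpopulation taking over would need several doublings and would show up as a split width distribution. Sampling itself is minor, since seventeen withdrawals of even 100 µL remove under 2 mL from a typical flask. Five minutes on the pad allows at most about 15 to 20% more length and very little widening, so it cannot explain the trend either.

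The likeliest account is therefore a changing balance between volume growth and surface synthesis. Fresh LB raises α proportionally more than β, so cells enclose more volume per unit of new envelope and widen. Length peaks later because it also depends on division catching up with growth. As preferred nutrients run out, from roughly OD600 0.3 onwards, α falls more than β, cells become thinner and shorter, and the ratio recovers. You can estimate α from the OD curve and infer β from the ratio's trajectory, although these images would not identify which envelope synthesis step sets β.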